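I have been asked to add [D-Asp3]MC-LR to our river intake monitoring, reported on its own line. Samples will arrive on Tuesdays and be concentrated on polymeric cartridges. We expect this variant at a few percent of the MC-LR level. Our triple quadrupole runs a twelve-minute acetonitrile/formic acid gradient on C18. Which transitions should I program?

I am being asked to single out a scarce member of a family of very similar molecules. If another member lands in the same place on my readout, I will see one peak and give all of it the name I came looking for. Spectroscopists meet this in mouse lumbar spinal cord, where a signal labelled myo-inositol by habit probably belongs mostly to glycine. They have to consult myo-inositol's other signals.

My equivalent of glycine is a known group of isomers, the dmAdda variants, whose missing methyl is on the Adda backbone. I don't know how much our river carries, but even a trace relative to MC-LR could noticeably inflate so small a target.

These variants can travel with [D-Asp3]MC-LR on C18 and produce the strong generic ions, 135.1 and 213.1, so retention time and ion ratio would not warn me. I need fragments whose masses depend on the methyl's position. I will program 981.5 → 539.3 as quantifier and 375.2 as qualifier, with 553.3 and 361.2, each displaced by 14 Da, to flag the variants. Since the selective ions are weaker, I will establish quantitation limits on them and lengthen dwell times if necessary.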